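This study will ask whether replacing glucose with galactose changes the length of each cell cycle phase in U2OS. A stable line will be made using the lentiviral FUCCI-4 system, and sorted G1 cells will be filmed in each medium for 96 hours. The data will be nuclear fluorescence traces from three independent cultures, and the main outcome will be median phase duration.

Phases will be assigned from Cdt1, SLBP and Geminin, which suffice to identify G1, S, G2 and M. H1-Maroon1 will be deleted before packaging, since leaving it in may slow U2OS proliferation and distort the durations under study.

Brightness will not be treated as a sign of a good G1 cell. Cells at the top of both the Cdt1 and SLBP distributions carry quiescence or senescence markers and cycle late, so they will be excluded at sorting. Medians will be calculated from lineages founded by cells with low Geminin, low Cdt1 and moderate SLBP.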